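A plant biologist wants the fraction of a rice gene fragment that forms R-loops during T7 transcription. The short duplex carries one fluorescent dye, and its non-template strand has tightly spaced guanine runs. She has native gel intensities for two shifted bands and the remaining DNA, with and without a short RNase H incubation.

With one dye per duplex, lane fractions represent molecular fractions. Call the faster and slower R-loop fractions F and S. A displaced-strand G-quadruplex can let a proportion r of F survive digestion, so subtraction gives F + S − rF. Because r rises as quadruplex loops shorten, no fixed correction works.

Therefore, read F + S directly from the undigested lane. Confirm that ITP replacing GTP abolishes both bands, 7-deaza-GTP abolishes only the slower, and neither matches quadruplex-only DNA. Findings on resistance differ, so check digestion time courses at 25 and 37 °C.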